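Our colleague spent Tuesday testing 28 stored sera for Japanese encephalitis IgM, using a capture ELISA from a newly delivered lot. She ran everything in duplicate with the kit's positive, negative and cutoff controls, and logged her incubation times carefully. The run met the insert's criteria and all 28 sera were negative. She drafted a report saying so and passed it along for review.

The bench work is careful, but the report should be held. No well is known to have tested the antigen and detection antibody. Kit controls are sometimes biotinylated IgM, which generates signal without either reagent, so a lot that misses every true positive can still meet specification. Matching duplicates would not reveal this. Please repeat the run with an independently verified Japanese encephalitis IgM serum, choosing one that is consistently but weakly positive. Accept the negatives only if it is detected on that plate. Should it fail, retest with a working lot.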